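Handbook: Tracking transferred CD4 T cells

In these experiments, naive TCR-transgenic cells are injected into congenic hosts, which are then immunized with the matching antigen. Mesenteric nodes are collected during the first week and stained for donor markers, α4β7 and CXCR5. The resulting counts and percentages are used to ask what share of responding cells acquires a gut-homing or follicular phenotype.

Transfer the fewest cells that give enough events.

1. Compare 5,000, 50,000 and 200,000 cells under identical immunization. Although competition suggests otherwise, the larger OT-II transfers raise nodal α4β7+ frequency on day 3.
2. Sample days 3 and 5, because the later harvest alone misses this transient bias.
3. Subtract low-dose from high-dose percentages, with confidence intervals, to size it. CXCR5+ frequency and relative egress should show no detectable shift.
4. Repeat for each new system, because the evidence covers only OT-II with intraperitoneal ovalbumin and poly(I:C).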